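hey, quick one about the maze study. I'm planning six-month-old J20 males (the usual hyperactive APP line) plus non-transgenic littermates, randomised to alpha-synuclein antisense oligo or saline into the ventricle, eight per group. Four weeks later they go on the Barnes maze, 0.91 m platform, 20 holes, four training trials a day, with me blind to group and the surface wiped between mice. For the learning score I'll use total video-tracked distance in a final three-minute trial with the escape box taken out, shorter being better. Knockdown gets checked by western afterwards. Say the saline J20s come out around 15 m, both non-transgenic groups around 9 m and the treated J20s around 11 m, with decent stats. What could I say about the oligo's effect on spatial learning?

Let's start with what ends the trial. During training, the mouse stops when it enters the box, so a short path suggests it knew where to go. With the box removed, everyone stays out for 180 seconds, and total distance is just average speed multiplied by that time. Our 15, 11 and 9 m become about 8.3, 6.1 and 5 cm/s.

Could memory still drive that? A mouse that remembers might linger at the target, but it might equally find the box missing and search widely, while one that remembers nothing might sit still. We also know J20s are hyperactive, which could explain the whole 6 m gap. An oligo that reduced their activity by about a quarter would give 11 m with no change in learning. Unchanged non-transgenics argue against general sedation, but fit a selective reduction in hyperactivity perfectly well.

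So we could say the oligo reduced J20 locomotion towards control levels, but these numbers wouldn't tell us about spatial learning. Let's make the main probe score the proportion of hole visits at the target, against 5% chance, supported by target-quadrant time, against 25%. We should also score path length and errors before first reaching the target across training, and report speed separately. The same videos will provide all of that.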